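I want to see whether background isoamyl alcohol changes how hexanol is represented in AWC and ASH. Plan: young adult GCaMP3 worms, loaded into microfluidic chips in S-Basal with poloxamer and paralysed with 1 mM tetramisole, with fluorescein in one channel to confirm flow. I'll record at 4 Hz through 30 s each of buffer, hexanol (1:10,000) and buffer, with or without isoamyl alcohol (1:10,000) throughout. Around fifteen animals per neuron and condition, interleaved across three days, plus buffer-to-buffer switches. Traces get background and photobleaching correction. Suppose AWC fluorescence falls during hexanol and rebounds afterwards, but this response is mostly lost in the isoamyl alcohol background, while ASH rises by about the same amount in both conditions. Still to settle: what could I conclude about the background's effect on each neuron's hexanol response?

I could conclude that background isoamyl alcohol largely suppresses AWC's hexanol response, while ASH's is essentially preserved at these dilutions.

AWC normally falls with odour and rebounds on removal, so losing both phases means it barely reports hexanol. It also senses isoamyl alcohol, so either occlusion or adaptation could be responsible. Could tetramisole or poloxamer be distorting things? Both are identical across conditions, and the clear responses without background show that hexanol reaches both neurons and that they can respond. Any effect on absolute amplitude is unlikely to explain a loss confined to AWC in one background. Buffer switches cover flow artefacts, and interleaving covers daily variation.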